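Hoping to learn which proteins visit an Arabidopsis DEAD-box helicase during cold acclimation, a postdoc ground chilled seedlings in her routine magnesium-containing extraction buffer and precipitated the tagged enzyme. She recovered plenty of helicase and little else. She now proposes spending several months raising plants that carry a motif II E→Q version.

Her existing wild-type bait is the better starting point, since E→Q can impair partner binding even when RNA stays clamped. She should substitute 1 mM EDTA for magnesium throughout extraction and washing, adding no ATP. This may stop the turnover that releases partners, although evidence comes from insect cells and metal-dependent complexes would suffer. She should also try magnesium alone and with ATP or AMP-PNP, comparing bait-specific bands on a silver-stained gel. Nucleotide holds some partners and evicts others, so she should identify proteins both with and without it.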